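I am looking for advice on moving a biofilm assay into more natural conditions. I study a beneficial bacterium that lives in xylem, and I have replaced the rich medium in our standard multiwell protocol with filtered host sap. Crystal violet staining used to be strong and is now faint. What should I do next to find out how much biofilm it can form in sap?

The natural first move is to add cells or incubate longer, assuming that sap is too poor a food. That treats growth as the only limit. Your wells also lack the cellulose-rich wall these bacteria normally grip, and supplying a substitute can increase coverage in sap severalfold.

Set up glass wells with a carboxymethyl cellulose–dopamine conjugate at 0, 5, 10 and 20 mg/mL in water. Each mL needs 20 µL of 1 M NaOH. Allow overnight deposition at 37°C, followed by three rinses.

Test every surface with sap and with rich medium, both with and without bacteria, because crystal violet may stick to the coating. Begin with OD600 0.1, 28°C and 24 hours, adjusting for your species. Measure growth, then stain with 1% dye for 25 minutes and wash three times. Photograph at least ten fields per condition and calculate the proportion stained.

Similar growth with greater blank-corrected coverage on coated glass means the surface was limiting. Confirm this with independent cultures, since the approach has not been established across strains or on PVC and polystyrene.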